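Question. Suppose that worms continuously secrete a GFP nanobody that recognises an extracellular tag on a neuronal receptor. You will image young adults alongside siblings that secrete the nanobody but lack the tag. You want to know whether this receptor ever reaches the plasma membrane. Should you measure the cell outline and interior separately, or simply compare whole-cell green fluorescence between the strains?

Model answer. Nonspecific uptake of nanobody is the obvious concern, but the untagged siblings account for it.

More interesting is that a durable label has time to move after binding. Such labels can end up far from where they were acquired, which misleads anyone inferring present location. Here, nanobody may enter endosomes with the receptor and keep fluorescing, so whole-cell brightness could greatly overstate the amount now on the surface.

The question, however, is whether the receptor ever gets there. Nanobody arriving from outside can bind only a tag that has been exposed, so a labelled receptor in an endosome is as good a witness as one on the membrane. Separating the two cannot change the answer.

Compare whole-cell fluorescence, using the same imaging settings for both strains. A reproducible excess over the untagged siblings shows that the receptor reaches the surface.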